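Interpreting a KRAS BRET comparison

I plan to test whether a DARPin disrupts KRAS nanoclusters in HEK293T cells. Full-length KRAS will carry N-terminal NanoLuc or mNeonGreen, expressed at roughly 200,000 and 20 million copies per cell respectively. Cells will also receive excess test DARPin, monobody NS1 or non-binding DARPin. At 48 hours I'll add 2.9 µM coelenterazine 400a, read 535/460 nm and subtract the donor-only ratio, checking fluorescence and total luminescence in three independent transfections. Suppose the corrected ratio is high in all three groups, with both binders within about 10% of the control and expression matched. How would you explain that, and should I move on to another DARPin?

Let's put those acceptors on the membrane. With roughly 1,000 to 2,000 µm² of plasma membrane, 20 million copies gives 10,000 to 20,000 per µm². Even if they are randomly scattered, a donor's nearest acceptor is then only about 4 to 5 nm away, comparable to this pair's Förster distance of roughly 5 to 6 nm.

So we expect strong transfer without any nanoclusters. For that background to become minor, we would need at least about tenfold lower density, and placing some KRAS on internal membranes is unlikely to achieve that. Donor-only subtraction removes spectral bleed-through but leaves this bystander transfer, and matched expression simply makes it equal across groups.

Could the DARPin just be inactive? It could, but NS1, which interferes with KRAS self-association, also barely moved the ratio. That points to an assay unable to show disruption, because KRAS released from a cluster is still surrounded by acceptors.

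Our likeliest explanation is membrane crowding, so don't abandon this DARPin yet. We should titrate the acceptor down roughly 10- to 100-fold, lowering the donor as needed to retain acceptor excess. Alongside it, we should run an unrelated membrane-anchored mNeonGreen at matched surface density to measure bystander BRET. Once KRAS exceeds that baseline and NS1 clearly reduces the signal, we can judge the DARPin.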